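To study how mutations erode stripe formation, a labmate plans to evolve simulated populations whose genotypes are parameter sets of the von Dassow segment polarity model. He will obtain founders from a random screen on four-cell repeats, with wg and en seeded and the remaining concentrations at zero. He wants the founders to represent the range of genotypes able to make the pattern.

This screen would exclude most eligible founders because of their starting values, and the evolution runs would inherit that selection. He should give each genotype its own initial state by solving the ci, CI, CN, ptc and PTC equations at steady state without EN or HH. The results belong in every cell except the en cells, where those five stay at zero. With the stripes seeded as planned, about six times as many genotypes will pattern. He should draw founders from that pool and repeat the solve whenever a mutation changes the parameters.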